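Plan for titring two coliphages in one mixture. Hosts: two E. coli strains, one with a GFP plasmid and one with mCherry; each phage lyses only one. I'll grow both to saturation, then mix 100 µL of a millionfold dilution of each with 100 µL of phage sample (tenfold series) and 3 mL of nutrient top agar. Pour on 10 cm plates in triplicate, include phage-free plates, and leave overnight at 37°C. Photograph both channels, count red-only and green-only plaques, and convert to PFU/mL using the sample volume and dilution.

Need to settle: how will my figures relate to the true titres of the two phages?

A phage particle is counted only if it reaches a susceptible cell, multiplies and spreads through neighbouring cells to leave a visible hole in a lawn. The first thing to follow is therefore how many hosts it meets.

A saturated E. coli culture contains roughly one to five billion cells per mL. A millionfold dilution leaves a few thousand per mL, so 100 µL supplies only about 100 to 500 cells of each strain. An ordinary overlay uses roughly a hundred million. Spread over a 10 cm plate, these few hundred cells will lie millimetres apart and grow into separate colonies. Overnight growth cannot close the gaps, because the agar largely holds the cells in place.

Most phage particles will consequently remain in the agar without meeting a host. Those that do may destroy a cell or damage a colony, but their progeny have no continuous lawn through which to spread. Concentrated samples may reduce the number of colonies of one colour, but that loss is not a count of individual phages.

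With a proper lawn, a smaller loss could occur at the imaging step. Where plaques of the two phages overlap, both colours disappear, so counting only single-colour areas could miss some. This is minor on uncrowded plates and is avoided by counting holes in each channel separately.

As written, the plan will yield no usable titres. The plates, including the phage-free ones, will show scattered red and green colonies without countable plaques, and recording zero PFU/mL would be misleading. Use about 100 µL of each undiluted culture and serially dilute only the phage. Red-only plaques then count the phage that lyses the GFP strain, and green-only plaques count the phage that lyses the mCherry strain. Dividing each count by 0.1 mL and multiplying by the fold dilution gives its plaque-forming titre on that host.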